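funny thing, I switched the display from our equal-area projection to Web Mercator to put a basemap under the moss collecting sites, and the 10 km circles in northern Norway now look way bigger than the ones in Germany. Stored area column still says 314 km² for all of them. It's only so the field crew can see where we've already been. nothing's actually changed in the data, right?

Right, changing the display projection leaves your data untouched, and 314 km² is correct for a 10 km radius. Web Mercator stretches things increasingly toward the poles, so a circle at 70°N looks nearly twice as wide as one in central Germany. The basemap stretches with it, so the circles still cover the right ground and the map is fine for the crew.

- If you add a scale bar, use separate local maps, since one bar won't hold for both countries.
- If you add circles or recalculate areas, use your original projection or a geodesic tool, since a 10 km buffer drawn in Mercator units reaches only about 3.4 km on the ground at 70°N.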